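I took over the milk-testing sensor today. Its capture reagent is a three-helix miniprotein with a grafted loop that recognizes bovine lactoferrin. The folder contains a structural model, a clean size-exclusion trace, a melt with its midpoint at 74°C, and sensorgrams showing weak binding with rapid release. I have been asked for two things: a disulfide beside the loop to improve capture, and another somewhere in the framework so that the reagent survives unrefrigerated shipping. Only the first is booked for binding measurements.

A quick job would name the loop variant as our best binder without ever testing the shipping variant, which might beat it. A framework disulfide can improve affinity by a factor of more than ten, so I cannot copy the parent's KD into that row of the report.

Why doesn't 74°C reassure me? Roughly, apparent KD = intrinsic KD / f, with f the share of molecules in the binding conformation. Neither the melt nor the column trace gives me f. The helices could be intact but askew, and since they are rigid, pinning their far ends might bring the loop into line.

First I need a yardstick. I will mutate the loop's donor protein at the contacts we did not transfer and measure that. If our reagent already equals it, I should lower my hopes.

Then I will scan the full model for positions on different helices with Cβ atoms about 3.5–4.5 Å apart and χ3 around ±90°, protecting everything that touches lactoferrin or shapes the loop.

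The choice of constructs matters most. I will deliberately put the framework bond across the far ends of the helices running into and out of the loop. A second construct gets a bond near the junctions, and a third gets one from the loop to the other helix.

I must rebook the instrument for all three plus the parent. I will survey 5 nM to 50 µM, then give each protein its own doubling series around its rough KD, with a long dissociation phase.

Affinity and off-rate will decide, whichever melts highest. A big jump is believable once a nonreducing gel excludes linked dimers. I will compare it with the yardstick and request a structure of the complex.

I won't promise that the distant bond wins. There is little evidence, and the lever picture is only an inference, so the titrations have to answer that.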